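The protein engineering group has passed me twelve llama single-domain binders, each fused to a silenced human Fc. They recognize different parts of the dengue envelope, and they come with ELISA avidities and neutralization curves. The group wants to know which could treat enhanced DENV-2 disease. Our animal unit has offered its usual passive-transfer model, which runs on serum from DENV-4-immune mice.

My first job is to secure human enhancing sera, because the serum could determine which fusions look therapeutic. I want at least two convalescent donors, handled individually, whose only infection was with another serotype. These constructs will presumably have to compete with enhancing antibodies as conventional ones appear to, and a mouse repertoire could defeat a binder that copes well with a human one.

Sorting by avidity or neutralization is tempting, but that only makes sense within an epitope class. I'll measure suppression of the actual enhancer instead. For each donor, I'll locate peak enhancement by titration on FcγRIIA-positive K562 cells. Virus gets 30–45 minutes with serum at that dilution, then a similar interval with construct, diluted twofold from 2,000 ng/mL. Cells go in last, and cytometry follows at 48 hours.

My score is percent infected with serum and construct over percent infected with serum only. For ordinary IgG, less than about 0.5 at 1,000 ng/mL tentatively signals protection. My fusions are smaller, so I'll record molar concentrations too and drop nothing on this score.

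Each serum then needs its own dose pilot in mice. The main experiment runs over consecutive days: serum, sublethal challenge, treatment. Under every donor I'll put all twelve constructs, a nonbinding silenced fusion and an established protective antibody, with one extra group receiving nonimmune human serum. I can trust the run if the last two survive and the nonbinding groups reach humane endpoints. Where scores and survival conflict, I'll reset the threshold.

Only human-serum survival will remove a construct. The unit's mouse serum can be a tougher tiebreaker, while lethal virus alone would mostly confirm activity.

My report must say that the evidence is slight even for conventional antibodies, and that human serum might just be less demanding. Neither model has been checked against clinical outcomes, and both mimic maternally acquired antibody better than a second infection.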